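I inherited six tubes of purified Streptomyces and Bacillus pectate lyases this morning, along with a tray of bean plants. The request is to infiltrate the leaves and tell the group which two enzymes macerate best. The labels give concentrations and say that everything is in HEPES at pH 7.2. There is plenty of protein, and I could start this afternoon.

Wait, I don't know where any of these work best. If one needs pH 9, I could discard an excellent macerator because of its storage buffer. Today should go to pH profiles instead: I'll use polygalacturonate with calcium, cover 3.8 to 10, and read rates at 235 nm. If the curves agree, one buffer will do. Otherwise I'll dialyze each to its optimum and match the concentrations. Alkali might hurt beans, so every enzyme gets its own dialysate across the midrib. The precedent is thin, so I'll add HEPES patches to see the difference myself.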